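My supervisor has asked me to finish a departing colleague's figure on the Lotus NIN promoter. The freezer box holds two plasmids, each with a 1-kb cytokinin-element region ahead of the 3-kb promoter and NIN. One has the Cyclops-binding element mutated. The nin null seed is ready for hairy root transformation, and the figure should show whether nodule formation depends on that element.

I need to rebuild both plasmids first. The 1-kb enhancer supports nodulation so weakly that this mutation can abolish it, although nodules still form with a longer enhancer. I will use about 5 kb, keeping the 472-bp core plus roughly 2.4 kb upstream and 2.2 kb downstream. Once the intact version rescues both threads and nodules at close to wild-type frequency, I will compare the mutant, scoring threads, total nodules and infected nodules separately. Even uninfected nodules would show that organogenesis can proceed without the element.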